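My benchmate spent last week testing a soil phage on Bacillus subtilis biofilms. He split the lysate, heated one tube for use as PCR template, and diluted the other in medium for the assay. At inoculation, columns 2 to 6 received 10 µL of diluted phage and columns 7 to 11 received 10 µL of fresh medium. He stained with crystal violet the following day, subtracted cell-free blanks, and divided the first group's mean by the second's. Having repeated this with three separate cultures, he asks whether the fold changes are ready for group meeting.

Columns 7 to 11 received fresh medium in the same volume as the phage dose, which makes them a proper baseline. The heated tube was used only for PCR and has no bearing on the staining.

It would have mattered had he put that tube's contents into the comparison wells. Heat-inactivated stock can add to biofilm on its own, and dividing by the higher reading can bury a real increase or magnify a decrease. Laboratories disagree on how general that is, so such a control needs checking beside medium-only wells before anyone relies on it. Nothing in his denominator could have caused this bias.

He should present the analysis as it stands, showing one ratio per culture with the average and spread. For percentages, he can use 100 × (ratio − 1). Ratios above one mean that the preparation increased attached biomass, and ratios below one mean that it reduced it. The slide should label the treatment as phage lysate, since that is what he added.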